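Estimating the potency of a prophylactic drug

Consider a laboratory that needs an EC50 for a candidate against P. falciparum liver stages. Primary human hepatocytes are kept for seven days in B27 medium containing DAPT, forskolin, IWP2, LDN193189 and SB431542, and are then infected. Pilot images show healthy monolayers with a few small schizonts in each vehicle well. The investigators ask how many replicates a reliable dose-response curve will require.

The five-compound supplement deserves attention before replication does. It maintains hepatocytes well but supports schizonts poorly, leaving little signal for a drug to reduce. Three of its components help individually, yet their benefits do not survive in the full mixture.

For a count-based EC50, compare serum-free Williams' E plus B27 with the same base containing either 10 µM SB431542 or 5 µM DAPT. Use one donor and sporozoite batch, and select by day-five counts. Accept a combination only if it surpasses both the base and its strongest component. Then calculate replication from control variability in the chosen medium.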